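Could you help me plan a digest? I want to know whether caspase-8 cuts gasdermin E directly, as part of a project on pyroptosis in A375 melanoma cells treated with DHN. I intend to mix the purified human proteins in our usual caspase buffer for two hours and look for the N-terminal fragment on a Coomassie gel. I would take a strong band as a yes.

Run the digest at pH 6.5 beside a pH 7.4 reference. Caspase-8 cuts gasdermin E weakly in standard buffer but markedly better at pH 6.5, and DHN acidifies these cells. Your usual buffer alone could make a direct substrate look poor.

Buffer both reactions with 25 mM MES plus 25 mM HEPES, adjusted at 37 °C. Start with 2 µM substrate, with and without 100 nM enzyme, and sample at 0, 30 and 120 minutes. Judge direct cleavage from the fractions cleaved on one gel, and report the pH with your answer.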